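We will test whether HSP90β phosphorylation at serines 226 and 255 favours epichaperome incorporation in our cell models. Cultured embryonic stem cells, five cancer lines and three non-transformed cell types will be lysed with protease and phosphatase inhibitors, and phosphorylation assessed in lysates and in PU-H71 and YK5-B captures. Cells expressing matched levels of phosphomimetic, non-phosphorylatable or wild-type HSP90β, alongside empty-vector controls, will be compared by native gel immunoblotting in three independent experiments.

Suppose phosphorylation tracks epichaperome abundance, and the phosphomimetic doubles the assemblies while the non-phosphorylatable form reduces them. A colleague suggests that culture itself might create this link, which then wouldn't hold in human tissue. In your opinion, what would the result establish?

The result would establish, with good support, that phosphorylation of HSP90β at serines 226 and 255 favours epichaperome incorporation in your cell models. Your colleague's suggestion does not change that conclusion.

The survey across stem cells, cancer lines and non-transformed cells shows that phosphorylation and epichaperome abundance go together in varied backgrounds, and the captures connect the modified protein to the assemblies themselves. On its own, that would be a correlation. The mutants supply the causal evidence: placing negative charge at the two sites doubles the assemblies, while preventing phosphorylation reduces them. Matched expression excludes a simple difference in HSP90β dose, and the wild-type and empty-vector groups account for expressing the construct. Substitutions only approximate the phosphorylated and unphosphorylated states, but opposite effects that agree with the endogenous pattern across three experiments make a coherent case.

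Could culture have created the link? Growth factors, oxygen levels and rapid proliferation might well raise kinase activity or epichaperome abundance. To explain away the mutant comparison, however, those conditions would have to differ systematically between the constructs. Here all the groups share the same culture environment, and what differs is the two residues. Even if culture is what drives the phosphorylation, or supplies conditions that let it act, the sites would still be influencing assembly in these cells.

How much this mechanism contributes in human tissue is a separate question, which would need tissue samples if you later wished to make that claim. Your stated aim concerns the cell models, and the design answers it. I would proceed as planned and report that modification of Ser226 and Ser255 promotes HSP90β incorporation into epichaperomes in the cells tested.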